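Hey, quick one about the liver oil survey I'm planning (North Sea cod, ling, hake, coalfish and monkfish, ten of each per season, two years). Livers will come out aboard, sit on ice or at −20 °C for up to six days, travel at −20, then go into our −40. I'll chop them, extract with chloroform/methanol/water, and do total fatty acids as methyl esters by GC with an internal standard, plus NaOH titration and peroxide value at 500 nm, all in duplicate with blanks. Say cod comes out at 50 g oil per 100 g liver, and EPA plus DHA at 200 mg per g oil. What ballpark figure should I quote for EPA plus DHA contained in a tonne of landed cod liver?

At 50% oil, a tonne of liver holds 500 kg of oil, and 200 mg/g makes a fifth of that EPA plus DHA. Six days on ice will let lipases release some fatty acids, which your titration will pick up, but a total fatty acid methylation counts them whether free or bound. Oxidation does destroy EPA and DHA, but even a peroxide value of 20 meq/kg corresponds to only roughly 3 g of fatty acid per kg of oil, against your 200 g, so it won't move a ballpark figure. I'd quote about 100 kg of EPA plus DHA per tonne of landed cod liver.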